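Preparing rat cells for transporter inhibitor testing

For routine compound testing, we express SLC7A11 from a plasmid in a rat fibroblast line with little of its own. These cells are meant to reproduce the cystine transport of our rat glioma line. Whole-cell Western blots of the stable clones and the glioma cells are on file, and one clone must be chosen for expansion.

Select the clone by cystine uptake, expecting it to need more SLC7A11 than the glioma cells.

1. Retain clones with bands above the glioma band. Plasmid-derived protein tends to contribute less transport, probably because other transporters already occupy its trafficking partner, SLC3A2.
2. Assay radiolabelled cystine uptake in unstressed clones and glioma cells together, keeping within the linear range so that counts reflect rates.
3. Expand the closest match in background-subtracted counts per cell, since inhibitors are being tested against that activity.
4. Record uptake beside band intensity to check the gap locally, because the evidence for it covers few lines.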